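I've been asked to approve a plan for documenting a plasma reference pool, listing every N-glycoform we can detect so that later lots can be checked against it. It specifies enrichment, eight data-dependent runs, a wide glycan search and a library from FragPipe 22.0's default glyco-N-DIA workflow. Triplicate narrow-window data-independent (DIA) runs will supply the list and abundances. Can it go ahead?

Everything I report must first survive conversion into a library, and nobody is going to look at the rejects. A fixed rule suited to well-described cases can erase a whole class of real ones. Single-cell analysts risk this when they discard expression patterns matching no known pathway. Such a pattern can reflect real variability, possibly from cells switching on different genes.

The annotation demanded in my case is a UniMod identifier. Glycans lacking one are identified but never exported, which in plasma means nearly half the identifications. Our pool would look too simple, and later lots could differ unnoticed. Adding runs or glycans would only feed the same filter.

I'll take the list from a direct Byonic search of the DIA files, with MS1-derived precursors, a 1% false discovery rate per run and repeat detection. DIA-Umpire would give perhaps a quarter as much, and MSFragger reading DIA as data-dependent next to nothing.

For abundances, I'll audit the library first, dividing unique peptide-glycan pairs exported by those identified, per composition. Extending the builder's UniMod table is untested, so unless restored glycans reach the quantitative output, I'll label the abundances as covering a subset.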